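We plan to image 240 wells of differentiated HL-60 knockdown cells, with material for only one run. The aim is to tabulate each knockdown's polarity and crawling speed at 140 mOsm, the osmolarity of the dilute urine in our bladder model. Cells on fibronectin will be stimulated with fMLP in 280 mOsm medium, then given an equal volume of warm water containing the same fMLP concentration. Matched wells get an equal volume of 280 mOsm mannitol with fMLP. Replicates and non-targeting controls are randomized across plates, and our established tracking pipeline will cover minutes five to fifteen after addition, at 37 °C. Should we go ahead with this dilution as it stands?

Let's start with the arithmetic. Equal volumes of 280 mOsm medium and water give us 140 mOsm, and because the water carries fMLP, the stimulus concentration stays constant. But we also halve sodium, calcium, magnesium, glucose and buffer, so we have to ask whether a change in crawling could come from something other than osmolarity.

Adhesion is the obvious candidate, since integrins need divalent cations to grip fibronectin. Half the usual concentrations in ordinary media should still support attachment, and the mannitol wells undergo exactly the same dilution while staying at 280 mOsm. They also share any pH shift from diluted bicarbonate and the shear from pipetting. Mannitol barely enters cells on this timescale, so the comparison isolates the osmotic step well.

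Next, could we simply burst the cells? An ideal osmometer would double its water volume, which for a sphere requires at most about 60% more surface area. Neutrophil-like cells carry substantial spare membrane in folds, and they shed solutes to limit swelling. Pure water will briefly create more dilute pockets, but these disperse as the liquids mix, and widespread lysis is unlikely. Warm water also avoids a temperature shock.

Then we have timing. Tracking suited to ordinary crawling could mistake abrupt swelling for movement or loss of polarity, but water equilibrates quickly, and starting at five minutes skips that phase and the mixing disturbance. Volume recovery may still be under way, and some knockdowns may recover more slowly than others. That would complicate a claim about mechanism, but we want to tabulate behaviour at 140 mOsm in a defined window, so slow recovery is a legitimate part of the phenotype. Randomized replicates and non-targeting controls protect us against plate effects.

None of these risks gives us a reason to alter the run, so we should go ahead with the dilution as it stands.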